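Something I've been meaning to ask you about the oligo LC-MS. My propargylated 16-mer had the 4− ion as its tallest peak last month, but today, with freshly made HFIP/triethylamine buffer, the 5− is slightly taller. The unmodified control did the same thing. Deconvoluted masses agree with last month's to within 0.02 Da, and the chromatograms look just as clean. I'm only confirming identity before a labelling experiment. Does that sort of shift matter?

No, that shift doesn't matter for confirming identity. Charge state distributions move with small changes in pH and HFIP or triethylamine concentration, so fresh buffer is the likely explanation, especially as the control shifted too. The deconvoluted mass is what counts, and agreement within 0.02 Da is excellent beside the 38 Da that a propargyl group adds.

Two habits help with future comparisons:

- Note the buffer's preparation date and keep it tightly capped, since both components are volatile.
- If you ever compare amounts between runs, use UV areas or sum the charge states, because a single ion's intensity will drift.

Go ahead with the labelling.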